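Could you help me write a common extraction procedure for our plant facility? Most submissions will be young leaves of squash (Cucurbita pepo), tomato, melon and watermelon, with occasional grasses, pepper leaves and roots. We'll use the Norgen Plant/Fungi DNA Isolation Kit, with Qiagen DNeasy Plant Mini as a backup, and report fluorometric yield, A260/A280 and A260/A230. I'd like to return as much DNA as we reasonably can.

Build the procedure around two lysis temperatures. Putting everything at the standard 65°C would shortchange most of your users. With Norgen, an unheated lysis recovers around three times the DNA from young squash leaves and around 1.5 times from young tomato, melon and watermelon leaves.

1. Record the species, tissue, age and kit at intake, since these determine the incubation.

2. Freeze and grind each sample, then weigh a portion within the kit's capacity.

3. For young leaves of your four main crops on Norgen, add the usual lysis reagents and incubate for 10 minutes at about 25°C. This does not increase smearing on a gel.

4. Start grasses at 65°C. In Brachypodium hybridum, heat improves yield by about a third.

5. Retain 65°C whenever you fall back on DNeasy. Evidence for that kit is sparse, but room temperature appears to offer nothing in watermelon and may cut squash yield in half.

6. Complete clearing, binding, washing and elution according to the relevant manual.

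7. Report yield as fluorometric concentration times elution volume, and note the temperature. Expect similar A260/A280 values and generally higher A260/A230 without heat, especially in melon and watermelon. Avoid advertising this as reduced contamination, since higher DNA concentration can lift that ratio too.

8. Test pepper and roots before changing their treatment, because it is an open question whether they benefit, and they could lose DNA. The same goes for older leaves. For each material, take six to ten frozen powders and split each into two equal masses. Lyse one at room temperature and one at 65°C, both for 10 minutes. Elute in matching volumes and compare yields and ratios pair by pair.

Adopt 25°C now for young leaves of the four main crops on Norgen. Move other materials over only when room temperature reliably does at least as well, and otherwise keep heating them.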